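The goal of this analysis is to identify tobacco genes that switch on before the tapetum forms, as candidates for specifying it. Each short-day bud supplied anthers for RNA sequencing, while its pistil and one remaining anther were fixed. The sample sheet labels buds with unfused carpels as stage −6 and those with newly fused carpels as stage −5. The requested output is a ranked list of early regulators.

Before ranking genes, we will section the fixed organs and score each bud separately for inner tapetum, outer tapetum and carpel fusion. Carpels remain open roughly two days after the inner tapetum appears, so the existing labels could make genes expressed in an established tapetum look like its precursors.

We will order libraries by pistil length and group them by observed anther anatomy, retaining buds that contradict their labels. Only libraries from buds lacking both layers will support expression before tapetum formation. If there are none, we will collect younger buds.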